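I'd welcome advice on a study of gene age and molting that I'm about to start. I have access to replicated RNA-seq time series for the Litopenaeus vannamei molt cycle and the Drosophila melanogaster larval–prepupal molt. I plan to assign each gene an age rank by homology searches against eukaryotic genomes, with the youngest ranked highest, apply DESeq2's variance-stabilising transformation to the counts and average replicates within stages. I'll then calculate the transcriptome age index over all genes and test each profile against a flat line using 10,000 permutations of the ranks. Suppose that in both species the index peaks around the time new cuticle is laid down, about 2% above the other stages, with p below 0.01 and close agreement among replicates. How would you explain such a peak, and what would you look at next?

The obvious reading is that younger genes make up more of the transcriptome while new cuticle is being built. That makes biological sense, because cuticle deposition draws on large families of arthropod-specific or more narrowly distributed structural and secreted proteins, whereas core cellular machinery is ancient.

Since the index is an expression-weighted mean, you might worry that a few abundant housekeeping genes control it. With raw counts they could, but the variance-stabilising transformation is roughly logarithmic at high expression. A gene with 100,000 counts gets a weight near 17, against about 7 for one with 100, so no handful can dominate thousands. Genes that stay steady also add nearly the same amount at every stage, which dampens a peak without creating one. That compression is why a 2% shift can be meaningful, particularly with agreeing replicates and significant permutation tests.

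Next, break the difference between the peak and other stages down by age rank and by gene. Test the main contributors for enrichment in cuticle proteins, chitin binding and secretion, and ask whether shrimp and fly use shared families or separate lineage-specific ones.

The straightforward reading holds: in both species, expression shifts towards genes with younger assigned ages during cuticle formation, most plausibly because the genes that build the cuticle are switched on.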